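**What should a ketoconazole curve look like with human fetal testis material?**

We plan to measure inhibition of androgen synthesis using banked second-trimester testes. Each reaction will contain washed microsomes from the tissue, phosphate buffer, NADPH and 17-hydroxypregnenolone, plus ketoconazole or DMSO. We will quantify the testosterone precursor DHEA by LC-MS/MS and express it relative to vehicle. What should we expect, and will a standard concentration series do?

Expect DHEA formation to decrease as ketoconazole rises, because the drug inhibits CYP17A1, the enzyme that makes it from your substrate.

There is a complication with this tissue when it is cultured as living explants in serum-containing medium. Ketoconazole lowers their testosterone without added hCG, but including hCG can leave the decrease unclear. Support for that is slim and findings vary among laboratories, so people running explants should compare suppression in both media. You are using washed microsomes in buffer, with no hCG and no intact cells to respond to it. The issue cannot arise, and you can follow the usual enzyme assay procedure.

1. Run vehicle reactions at several protein concentrations and incubation times. Choose conditions in which product accumulates linearly and no more than about a tenth of the substrate is consumed.
2. Fix the substrate concentration and supply excess NADPH. Record the substrate level, since the apparent potency can depend on it.
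3. Prepare a broad ketoconazole series, such as half-log steps from 1 nM to 10 µM, with the same final DMSO concentration in every tube.
4. Include vehicle controls and blanks lacking NADPH. Run replicate tubes for each donor's preparation.
5. Incubate at 37 °C, stop all reactions after the same interval, add internal standard and extract. Confirm that vehicle readings are comfortably above the quantification limit.
6. Calculate remaining activity as 100 × (treated − blank)/(vehicle − blank).
7. Fit a sigmoidal curve against log concentration for each donor, extending the range within the drug's solubility if either plateau is poorly defined.

Go ahead with your standard series, and report the IC50 as a microsomal value at your stated substrate concentration.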